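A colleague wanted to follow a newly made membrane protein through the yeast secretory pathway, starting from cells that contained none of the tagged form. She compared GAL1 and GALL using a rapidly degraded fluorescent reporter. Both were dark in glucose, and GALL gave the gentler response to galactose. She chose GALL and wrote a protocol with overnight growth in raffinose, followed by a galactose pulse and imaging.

Reporter brightness reflects synthesis balanced against removal, so a rapidly degraded protein barely registers slow production. Glucose further silences both promoters through Mig1. Her test therefore could not reveal what accumulates overnight. In raffinose, GALL leaks more than GAL1 despite being some 50 times weaker when induced, probably because truncation breaks the Gal4 site pair that Gal80 needs for full repression. She should compare stable, single-copy reporters in raffinose, subtract reporter-free background and normalize to corrected, induced GAL1. Full-length GAL1 with a short pulse is the better starting point.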